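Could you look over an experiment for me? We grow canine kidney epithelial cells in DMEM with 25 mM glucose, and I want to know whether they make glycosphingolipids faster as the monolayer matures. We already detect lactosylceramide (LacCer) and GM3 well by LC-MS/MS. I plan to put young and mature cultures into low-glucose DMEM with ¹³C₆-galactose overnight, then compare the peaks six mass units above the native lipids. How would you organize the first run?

Start from your usual 25 mM glucose medium, with 2.5 mM tracer and no starvation. Although less glucose should mean less dilution, human fibroblasts reportedly label far worse when it is reduced or removed, possibly because synthesis slows.

That evidence is limited and may not transfer to kidney cells, so make your first run a pilot.

1. Label for 24 hours at 0, 5 and 25 mM glucose, holding the tracer constant.
2. Extract samples containing 30–50 µg of protein with internal standards. Do not predilute the glucose-restricted samples, which may be your weakest.
3. Record both +6.02 and +12.04 for singly charged LacCer and GM3. Epimerization carries label into their glucose residue too. In fibroblasts, your proposed peak would capture less than a third of the labeled product.
4. Examine labeled amount per milligram of protein alongside labeled fraction, since a high fraction can conceal poor production. Lower glucose only if the amounts support it.

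Then compare young and mature monolayers at matched times between 7 and 38 hours. Confirm that label accumulates, and describe the outcome as relative incorporation.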